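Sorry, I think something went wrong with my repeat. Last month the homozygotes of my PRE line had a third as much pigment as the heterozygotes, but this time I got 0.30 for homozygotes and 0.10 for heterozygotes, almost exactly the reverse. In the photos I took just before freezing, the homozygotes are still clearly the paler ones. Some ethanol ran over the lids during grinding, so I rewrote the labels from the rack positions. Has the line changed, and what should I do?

Your line is almost certainly fine, and the likeliest explanation is that the labels were swapped when you rewrote them. The photos show that the homozygotes were still paler before freezing, and exchanging the two readings gives just the threefold difference you saw last month. A rack turned around would be enough to do it. The same swap could also have happened when you loaded or recorded the samples.

If you still have the tubes, look for traces of the original writing and reread any leftover extract. If the tube now labeled homozygous really is the darker one, the mix-up came before the reading. If it is the paler one, check your loading order and spreadsheet.

Unless you can recover the identities independently, mark this run as "labels uncertain" and leave it out of the analysis. Swapping the numbers back would use the expected answer to identify the samples, so it wouldn't count as a repeat. Keep the photos, which are good evidence that the phenotype held.

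Then redo the extraction with spare frozen flies or a fresh collection, matching last month's sex, age, rearing temperature and head number, with at least three tubes per genotype. Label both the side and lid with a solvent-resistant marker, or use pencil on tape, and photograph the loaded rack with one corner marked before adding ethanol. Have a quick look at the cleared extracts before reading them too, since a threefold difference may well be visible against white paper.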